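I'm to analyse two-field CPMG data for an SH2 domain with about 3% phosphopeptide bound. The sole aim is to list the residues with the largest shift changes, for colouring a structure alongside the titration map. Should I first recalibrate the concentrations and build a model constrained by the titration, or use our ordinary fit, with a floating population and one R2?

Sharing R2 fixes something I don't know, and fits hide such mistakes in their free parameters. Which parameter would take the damage? If the peptide moves among bound conformations, the bound R2 rises, and the ordinary fit answers with too small a population. Kd can then be tenfold too high. That could easily happen here, and for an affinity I would fix the population from the titration and release the bound R2.

But |Δω| comes through that distortion intact, and my list uses nothing else. Recalibrating would improve numbers that I won't report. I'll run the ordinary fit, rank residues by |Δω| and colour the structure.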